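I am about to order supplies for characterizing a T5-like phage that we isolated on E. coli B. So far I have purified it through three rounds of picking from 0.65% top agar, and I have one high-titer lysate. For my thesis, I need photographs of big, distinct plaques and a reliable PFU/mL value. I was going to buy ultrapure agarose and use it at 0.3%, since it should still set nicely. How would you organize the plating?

Save your money and use your bacteriological agar at 0.3%. Agarose at that strength could give you plaques only about half as wide, along with a lower count, probably because phage move less freely through it. Retiter the lysate too, since 0.65% agar may undercount it severalfold.

Pour 10 mL overlays of 0.2%, 0.3% and 0.5% agar onto 1.5% bases. Use a common set of dilutions, equal amounts of host and identical incubation, with paired plates on three independent days. Allow half an hour on a flat bench at about 20 °C for setting. The 0.2% plates need longer and are safest incubated lid-up.

Work out each titer as count / (mL plated × dilution) and compare the logarithms. The result you need is a plateau, with 0.3% recovering as much as 0.2%. That is not established for phages in general, so confirm it for yours before adopting 0.3%.

For the photographs, try sparsely populated 0.2% plates beside a ruler, as plaques can keep widening after the count levels off. State the overlay with every diameter and titer, because values from different recipes are not interchangeable.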